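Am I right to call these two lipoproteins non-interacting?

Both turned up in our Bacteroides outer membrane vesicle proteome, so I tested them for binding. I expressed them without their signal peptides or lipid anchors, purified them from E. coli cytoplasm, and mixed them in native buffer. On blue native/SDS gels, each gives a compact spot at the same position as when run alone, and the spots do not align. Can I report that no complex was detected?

Yes, you can report that for these constructs and conditions. Missing alignment is suspect when a detergent extract of whole vesicles smears, possibly through excess lipid. There, you would dilute with 0.5% dodecyl maltoside buffer and reconcentrate on a 100 kDa filter before concluding anything.

You made anchorless proteins in the cytoplasm, so vesicle lipid never entered the sample, and your spots are well resolved. No wash is called for. Write that no stable complex was detected, bearing in mind that weak or membrane-dependent binding could escape this assay.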